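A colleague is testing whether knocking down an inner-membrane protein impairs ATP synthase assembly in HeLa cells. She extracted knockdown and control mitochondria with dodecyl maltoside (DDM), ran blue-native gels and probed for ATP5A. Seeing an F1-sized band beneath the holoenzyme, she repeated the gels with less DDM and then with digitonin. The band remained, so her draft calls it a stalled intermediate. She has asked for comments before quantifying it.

The assignment is premature, because every run contained Coomassie G-250. This dye can itself separate F1 from Fo, creating a fragment that mimics an intermediate. Her detergent controls never removed that possible cause. Support for the effect is qualitative, and breakage is incomplete and sample-dependent. Knockdown and control may be affected unequally, and no accepted factor corrects for it.

Her primary measurement should be high-resolution clear-native PAGE, in which mixed detergent micelles replace the dye as the source of charge.

She should prepare fresh extracts in 50 mM bis-tris (pH 7.0), 1 M 6-aminocaproic acid and 0.5% DDM, titrating from 1–2.5 g DDM per gram of protein and matching that ratio between samples. After 15 minutes on ice and 20 minutes at 16,000 × g, each supernatant receives one-tenth volume of 50% glycerol and the same of 0.1% Ponceau S. Coomassie stays out of everything.

Each lane of a 3–12% gel with a 3% stack takes 5–10 µg of protein. A conventional cathode buffer is 50 mM Tricine, 15 mM bis-tris, 0.05% sodium deoxycholate and 0.02% DDM, with 50 mM bis-tris-HCl at the anode, both near pH 7.0. Typical settings at 4°C are 100 V through the stack and 200 V afterwards, within 15 mA. Retaining the front preserves free subunits.

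On the ATP5A blot, the assembled fraction is the roughly 610 kDa holoenzyme signal divided by the lane total. That total includes F1 near 390 kDa, free ATP5A and any incomplete complex near 550 kDa. The ratio is only semi-quantitative.

Before accepting a defect, I would want little or no F1 in control cells, ATP8 detected in the holoenzyme, and cells without mitochondrial DNA as a reference for real subassemblies. She should also divide one extract between both gel systems. If her band requires Coomassie, it is probably an artefact.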